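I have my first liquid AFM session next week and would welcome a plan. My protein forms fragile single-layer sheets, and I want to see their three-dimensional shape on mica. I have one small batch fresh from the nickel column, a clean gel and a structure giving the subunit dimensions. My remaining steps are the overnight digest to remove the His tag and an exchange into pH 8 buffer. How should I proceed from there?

Skip the digest and change the buffer. In mild acid, your tag becomes a positively charged, flexible anchor for the negative mica. Without it you may see no binding, and the usual rescue of magnesium plus extra protein can leave sheets lying flat, hiding the shape you want.

1. Exchange the intact protein into MES at pH 6.5, with no divalent cations or glutaraldehyde.
2. Apply 50–100 ng and rescan over tens of minutes until you have islands surrounded by bare mica. If it stays bare, try pH 6.0 or a little more protein.
3. Compare the layer's height with your structure. An excess of about a nanometre suggests that it is resting on its tethers.
4. Profile isolated patches in single scans, and calculate slope as arctan(rim rise / horizontal distance). A rise much smaller than one protein thickness is unlikely to be a second layer.

This advice derives from microcompartment shell proteins alone, and yours may be flat even when tethered. If it curves, test another linker when you have more material, and do not assume it has that shape in cells.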